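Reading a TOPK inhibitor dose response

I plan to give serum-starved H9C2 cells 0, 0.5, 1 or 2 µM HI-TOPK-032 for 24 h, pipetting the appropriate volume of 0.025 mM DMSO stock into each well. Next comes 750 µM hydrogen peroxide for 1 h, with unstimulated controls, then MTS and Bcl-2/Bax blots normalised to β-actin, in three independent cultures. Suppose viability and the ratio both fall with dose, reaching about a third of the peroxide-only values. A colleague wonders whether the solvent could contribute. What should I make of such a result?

I'll start with what else goes in with the inhibitor. The stock is 0.025 mM, or 25 µM, so reaching 0.5, 1 and 2 µM means adding 2%, 4% and 8% DMSO by volume, while the zero dose gets none. Around 0.1% would be negligible, but 24 hours at 2% can stress serum-starved cells, and 4–8% is likely to damage membranes and mitochondria and trigger apoptosis. That could readily lower both MTS signal and Bcl-2/Bax to a third.

DMSO also scavenges hydroxyl radicals, so it might blunt some peroxide injury, though I doubt that would offset its toxicity at the upper doses. Actin normalisation corrects only loading, and wells without peroxide would confound drug and solvent in the same way.

I therefore couldn't attribute this result to TOPK inhibition. Your colleague's concern is justified, and the solvent probably causes much of the decline. I would check that the stock really is 0.025 mM, then remake it at 2 mM and hold DMSO at 0.1% in every well, including the zero dose, with and without peroxide. Testing 2%, 4% and 8% DMSO alone would show how much of the original curve the solvent reproduces.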